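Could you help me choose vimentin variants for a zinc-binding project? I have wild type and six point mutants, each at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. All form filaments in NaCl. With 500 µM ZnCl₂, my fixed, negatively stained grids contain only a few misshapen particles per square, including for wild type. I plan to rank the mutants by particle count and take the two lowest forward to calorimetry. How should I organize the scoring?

Hold off on ranking those counts. Vimentin can respond to zinc by forming huge bundles that are scarcely represented on grids, probably because they are lost in preparation. Your lowest scorer could be assembling very well.

Base the choice on unwashed reactions made directly on microscope slides. Begin with wild type, mixing 5 µL of stock on the glass with 5 µL of either 1 mM or 5 mM ZnCl₂. Apply a coverslip, protect it from drying for 15 minutes at room temperature, and look for fibres by differential interference contrast. The evidence is strongest for hamster protein at 2.5 mM final zinc, so establish a working concentration for yours.

Then run all the variants at that concentration, with blanks lacking protein or zinc. Mix identically, since handling may alter bundle shape, and score wide fields on coded replicate slides.

Alongside, centrifuge each reaction's duplicate at 100,000 × g for 30 minutes and run both fractions on a gel. Prioritize mutants that repeatedly give fewer fibres and more soluble protein than wild type. Your NaCl micrographs remain good evidence that they can form ordinary filaments.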